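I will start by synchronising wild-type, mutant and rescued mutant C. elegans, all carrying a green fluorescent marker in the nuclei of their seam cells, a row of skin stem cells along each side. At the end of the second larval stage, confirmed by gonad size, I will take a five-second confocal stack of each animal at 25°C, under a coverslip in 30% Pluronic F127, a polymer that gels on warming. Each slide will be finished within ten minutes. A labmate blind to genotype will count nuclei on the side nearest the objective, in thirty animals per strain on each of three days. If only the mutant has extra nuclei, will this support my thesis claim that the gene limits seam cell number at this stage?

Mounting could mislead you if it changed cell number before you took the image. A 30% Pluronic gel may impose some osmotic stress, and a coverslip limits oxygen, but seam cell cycles take hours and your slides are finished within ten minutes. That is too brief to generate an extra round of division, and 25°C is within the worm's normal culture range.

Movement could make one nucleus appear twice in a stack. At that concentration and temperature, though, Pluronic is a firm gel, and five seconds leaves little opportunity for displacement. Seam nuclei are spaced along the body, so small twitches should not confuse the count. Scoring the nearer side also avoids the dimmer view through the animal, and blinding protects the ambiguous calls.

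Staging deserves more thought. Seam cells normally increase from ten to sixteen per side early in the second larval stage, and daughters destined to join the surrounding skin can briefly retain fluorescence after asymmetric divisions. A slower strain sampled by the clock alone might therefore seem to have extras. You are scoring at the end of the stage, after those divisions, and confirming age by gonad size, which makes a simple growth delay an unlikely explanation. Your claim is also confined to cell number at this stage, so it does not require you to establish which division changed or whether the extras persist.

An unrelated mutation or an effect of the marker could also raise the count. All three strains carry the marker, however, and restoring the gene should not correct a defect caused elsewhere in the genome. Ninety animals per strain across three days should also distinguish a consistent excess from occasional variation, since wild-type counts are very tight.

Yes, extra nuclei in the mutant alone, with normal counts in the rescued strain, would support your claim that the gene limits seam cell number at this stage. I am confident in the design, and you can proceed as planned.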